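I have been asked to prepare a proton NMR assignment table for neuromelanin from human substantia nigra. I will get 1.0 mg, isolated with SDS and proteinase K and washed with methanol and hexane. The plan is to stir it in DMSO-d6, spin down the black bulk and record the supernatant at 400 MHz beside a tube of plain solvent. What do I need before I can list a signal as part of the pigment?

Nearly all of that milligram will end up at the bottom of the tube. With so little dissolving, a minor soluble component can dominate my spectrum, and plain solvent cannot reveal that. Even washed neuromelanin can give first-extract peaks that vanish on re-extraction.

So I must keep the pellet and extract it three times. Each round gets 0.7 mL of fresh DMSO-d6, 48 hours of very slow stirring and a spin. I will save the supernatants separately, include an internal standard and acquire them identically. A tissue-free blank will go through the same tubes and reagents, and I will discount its peaks. This costs several days and instrument time, but no more tissue.

The dolichol signal at 5.1 ppm persists in these preparations, so I will divide each integral by that one. A falling ratio marks something separable, though not necessarily foreign. A steady ratio does not prove covalent attachment.

If everything fades together, the soluble pool is running out, and I will rely on diffusion spectroscopy of the first extract. If only some peaks fall, I will build the table from the later extracts.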